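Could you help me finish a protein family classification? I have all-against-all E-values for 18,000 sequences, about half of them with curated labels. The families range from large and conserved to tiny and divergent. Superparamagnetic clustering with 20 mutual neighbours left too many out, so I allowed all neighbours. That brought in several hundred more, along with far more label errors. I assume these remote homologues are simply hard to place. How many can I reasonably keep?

You may be able to keep most of them. Allowing all neighbours also added links to the families you had already resolved, which probably blurs their boundaries. Their members can supply most of the extra errors while the remote homologues land mostly in the right places.

That pattern has not been widely tested, so check it first. Divide your sequences into those clustered in both runs, only the second, or only the first. Count false positive (FP) and false negative (FN) labels in each group:

Error change = change among shared + errors among gained − former errors among lost.

If the first term is large, removing newcomers will not fix the problem. Rebuild so that early assignments are protected:

1. Drop pairs with E above 0.1, and convert the rest to distances with d = −1/log10(E).
2. Start at K=2 with 20 spin states. Heat from near zero until every cluster melts, in steps of 0.01 with 200 iterations each, carrying the configuration forward. Link neighbours whose spin correlation exceeds 0.5, and confirm that finer steps change little.
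3. Collect leaves at whatever temperature they appear. These are clusters that melt without dividing into two or more groups of at least three.
4. Freeze their membership. This is the step that protects your good families. Represent each leaf by the member with the smallest summed distance to the rest.
5. Cluster the representatives and all unassigned sequences at K=6. Repeat the extraction and freezing, continuing through 20, 64 and all neighbours. Score each representative by its earliest assignment.
6. At each stage, give clusters with at least four annotated members the label shared by at least half of them. Compare coverage and error, (FP+FN)/(TP+FN), with fixed-K runs, where TP counts true positives. Report sensitivity with and without unclustered sequences as misses.

Stop when the additions become too unreliable for you. Expect a modest coverage gain of several percent, with no guarantee of better accuracy than your K=20 run. Inspect the early clusters too, since their mistakes will persist.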